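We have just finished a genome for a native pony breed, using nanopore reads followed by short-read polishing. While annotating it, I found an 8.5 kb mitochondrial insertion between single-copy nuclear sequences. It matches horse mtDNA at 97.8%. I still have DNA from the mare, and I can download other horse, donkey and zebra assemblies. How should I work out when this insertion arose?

Hold off converting 97.8% into years until you know whether other horses give the same figure. Plentiful mitochondrial reads may displace an insertion's own bases during assembly or polishing, even between sound flanks. Turning roughly 10% divergence into 2% would remove about four fifths of its apparent age. That mechanism is unproven and most loci are consistent, so your value may well survive.

1. Search the independent equid assemblies with both flanks and extract whatever lies between them. An empty site requires joined flanks, so a gap tells you nothing.

2. Concatenate two copies of one horse mitogenome and measure each extracted sequence against it. This matters most. Orthologues should have nearly matching identities, and a pony copy several points above other breeds is suspect.

3. If they conflict, or no other copy exists, build a consensus solely from raw nanopore reads anchored in the flanks, or sequence flank-anchored amplicons from the mare. Failing that, state that the identity is unverified and the insertion could be far older.

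4. Set limits using several genomes. Sharing with donkeys and zebras points to an origin before their split from horses, whereas clean empty sites suggest a later one.

5. Remove the control region and keep confirmed alignments longer than 150 bp. For an insertion under about 10 million years old and over 80% identical, infer the ancestral equid mitogenome, of age T. Where it differs from modern horse mtDNA, count the fraction f of sites at which the insertion is modern. The age is (1 − f) × T. For an older insertion, use K/(Vmt + Vnuc), with K the Kimura distance to mtDNA and Vnuc about 2.2 × 10⁻⁹ per site per year. Obtain Vmt for this segment by averaging distance divided by twice the split time over species pairs.

6. Publish a range, checked against your limits and a mitochondrial tree, because such estimates often miss their brackets.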